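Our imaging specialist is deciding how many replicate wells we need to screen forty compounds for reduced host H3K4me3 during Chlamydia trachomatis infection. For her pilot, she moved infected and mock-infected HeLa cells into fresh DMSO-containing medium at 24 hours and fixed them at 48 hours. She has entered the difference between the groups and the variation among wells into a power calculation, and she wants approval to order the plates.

Hold the order until she checks the assay window. Refeeding at 24 hours partly suppresses hypermethylation, so her pilot may understate the available signal. Required replication scales roughly with (standard deviation / effect)², which makes even a modest loss expensive.

She should rerun the infected and mock groups with three handlings: untouched, refed, and DMSO mixed into each well's existing medium. If the last preserves the untouched phenotype, she should screen that way and recalculate from its window and variation. If replacement proves necessary, she should budget for the smaller window and retain untouched wells.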